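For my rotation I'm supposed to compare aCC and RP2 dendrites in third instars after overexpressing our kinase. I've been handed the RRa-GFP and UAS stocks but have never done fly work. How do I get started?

Start by planning for two copies of RRa-GFP in your larvae. A simple cross leaves one, which may label only aCC in third instars and barely target RP2. This varies between labs, so first stain one-copy and two-copy larvae and look for RP2 just posterior to aCC.

Ask a fly person to show you sexing and virgin collection, and to check the full genotypes. Confirm that "RRa-GFP" contains both RRa-Gal4 and a membrane UAS-GFP, and ask about balancers, since you must recognize the right offspring as larvae.

- Expand the stocks now. A generation takes about ten days at 25°C.
- Unless one copy labels RP2 well, get help building a stock with both RRa-GFP and UAS-kinase, using balancers, or recombination if they share a chromosome. Do likewise for a control such as UAS-lacZ in a matching background.
- Collect homozygous driver virgins within eight hours of clearing the vials, and cross about ten to five males of each stock.
- Keep crosses at 25°C and flip them every two days to avoid crowding. Wandering third instars appear around day five.
- Dissect the CNS in PBS, fix for 20 minutes in 4% formaldehyde, stain for GFP, and mount dorsal side up with spacers.
- Take confocal stacks of the same abdominal segments in about ten larvae per genotype, and trace them blind in Fiji's SNT.

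The aCC and RP2 dendrites overlap, so image some controls early. If you cannot separate the arbors, measure their combined volume, or use sparse labeling such as MultiColor FlpOut for individual cells. The extra crosses take weeks, so raise them with your supervisor now, and practice dissecting spare larvae while you wait.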